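**Timing a β-catenin knockdown in sea urchin embryos**

A translation-blocking morpholino activated shortly after fertilization makes some β-catenin-dependent genes look independent. In *Paracentrotus lividus*, blocking before fertilization removes skeletogenic gene expression. Releasing the morpholino with light 20 minutes after fertilization leaves those transcripts within twofold of controls by qPCR. Most of these embryos still become animalized and look like those blocked earlier, so a strong phenotype does not show that every dependent gene is off.

**Why**

The cause is unsettled. β-catenin made just after fertilization may suffice to activate these genes. Alternatively, the later release may block slowly or incompletely. Blocking before fertilization works either way.

**What to do**

1. Inject plain morpholino into unfertilized eggs. Compare any later block with this one, and with controls.
2. Assay your gene alongside the skeletogenic marker *tbr* and the endoderm marker *foxA*. The early block removes both. Losing *foxA* alone shows that the morpholino acted, but not how promptly, because release at 4 hours also removes it.
3. Add in situ hybridization. After release at 20 minutes, *tbr* is in fewer, patchy cells that fail to ingress on time, which qPCR misses. Release at 4 hours leaves a mostly normal pattern.
4. Sample two stages to separate activation from maintenance. At 18°C, 10 and 15 hours work.

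A workable way to vary timing is to inject eggs with morpholino paired to a complementary photocleavable oligonucleotide, then release it with 365 nm light at 60 mW/cm² for 20 minutes. Confirm that release before fertilization matches plain morpholino and silences a reporter carrying the target site. Include irradiated uninjected and unirradiated injected controls, and expect up to about 40% of the latter to gastrulate late.

Do not read release time as an upper bound on the translation a gene needs, because any lag or leak extends production.

**Limits**

Endoderm and non-skeletogenic mesoderm markers reveal their dependence with release as late as 4 hours. After release at 8 hours, they switch on normally and are lost later. Release at 10 hours leaves them normal.

Whether direct zygote injection, other morpholinos or other species spare skeletogenic expression is not established, so make the same comparison there. Recheck timings at other temperatures, and do not transfer them to reagents acting on existing protein.

**The decision**

Unchanged expression after a later block alone is inconclusive. If the early block removes your gene's expression, it depends on β-catenin. Before calling it independent, confirm that its level and pattern are unchanged under a pre-fertilization block that removes *tbr* and *foxA*.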